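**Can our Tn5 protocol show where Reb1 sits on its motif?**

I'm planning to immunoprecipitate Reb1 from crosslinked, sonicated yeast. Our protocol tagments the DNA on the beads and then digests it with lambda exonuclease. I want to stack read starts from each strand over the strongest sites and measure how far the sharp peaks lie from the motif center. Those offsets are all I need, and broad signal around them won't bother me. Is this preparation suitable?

**Best answer**

Yes. Tagmentation causes trouble when you locate sites from the untrimmed 5′ ends of a sonicated yeast ChIP. Many ends then fall on the wrong side of the protein, as seen mainly with Ume6 and apparently with Reb1 too. For that experiment you would ligate adapters.

Your protocol includes an exonuclease, which trims DNA toward the crosslink. The ends you are measuring are its stop positions, and those stay sharp after tagmentation. Tagmentation-based ChIP-exo 3.1 gives the same stops as the ligation-based version 1.1.

Align your strong sites by motif position and orientation, plot each strand's 5′ ends, and read the offsets in a 200 bp window. Look at a 2 kb window as well, where you should expect shoulders spanning hundreds of bases. Don't interpret peak heights as occupancy, since Tn5's sequence preference skews them, or treat your sites as a complete list.

ChIP-exo 5.0 would be the choice if you needed small shoulders. You can tolerate them and only want stops at strong sites, so run your protocol as planned.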